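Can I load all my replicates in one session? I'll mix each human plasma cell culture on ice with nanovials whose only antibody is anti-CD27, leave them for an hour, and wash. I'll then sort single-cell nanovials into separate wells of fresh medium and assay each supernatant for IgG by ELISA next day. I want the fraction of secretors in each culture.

**Best answer:** Bulk loading does put secretors in the same liquid as everyone else, and a shared product can end up attributed to the wrong cell. For that, something must retain it until the readout. Nanovials precoated with anti-IgG do so, even on ice, which is why that assay needs soluble anti-IgG during loading, a washout, and then a short capture.

Yours carry only anti-CD27, which doesn't capture IgG. Antibody released during loading leaves with the wash, and what you measure accumulates after the cells are in separate wells.

So yes, use one session, with no blocker. Load and wash as planned, sort one live cell per well, and give every plate the same incubation time. Include your usual standards and medium blanks, and calculate one fraction per culture.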